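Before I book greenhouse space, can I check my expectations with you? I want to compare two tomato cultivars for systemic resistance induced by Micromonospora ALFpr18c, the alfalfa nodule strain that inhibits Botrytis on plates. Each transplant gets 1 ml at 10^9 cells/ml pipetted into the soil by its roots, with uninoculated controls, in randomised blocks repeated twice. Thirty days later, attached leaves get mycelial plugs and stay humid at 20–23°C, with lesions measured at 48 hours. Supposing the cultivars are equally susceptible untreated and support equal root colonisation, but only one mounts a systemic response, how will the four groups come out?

Let's start with what a lesion measures, which is how far Botrytis spreads through a leaf in 48 hours. That depends on the plug, the humidity, the leaf's defences and anything antifungal at the site. Humid conditions at 20–23°C suit the fungus, so we should get measurable control lesions with room to see a reduction.

Since this strain inhibits Botrytis on plates, we should ask whether it could reach the leaves in 30 days and act directly. It would have to arrive in quantity and make enough inhibitor to slow an established mycelium feeding from its own agar plug. Micromonospora is a slow-growing filamentous bacterium with nonmotile spores, and we are pipetting it into soil, well away from the challenge site. A few cells might arrive by splash or internal movement, but that is far from a dense colony on a plate. Enough antibiotic travelling up from the roots is similarly unlikely.

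Now let's imagine there is no induced resistance at all. We would most likely see four similar groups. If direct antagonism did operate, we would expect it to help both cultivars, given their equal root colonisation. To mimic a response in just one, we would need both substantial delivery to the leaves and a cultivar difference in that delivery, and nothing here suggests either. Plating a few leaves would support the spatial separation, but the design doesn't hinge on it.

So we expect three groups with similarly large lesions: both uninoculated controls and the inoculated nonresponsive cultivar. The inoculated responsive cultivar should have smaller lesions, though we can't predict by how much. The comparison we want is the cultivar-by-inoculation interaction, meaning a greater reduction against its own control in one cultivar than in the other. On your assumptions, you can go ahead and book the space.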